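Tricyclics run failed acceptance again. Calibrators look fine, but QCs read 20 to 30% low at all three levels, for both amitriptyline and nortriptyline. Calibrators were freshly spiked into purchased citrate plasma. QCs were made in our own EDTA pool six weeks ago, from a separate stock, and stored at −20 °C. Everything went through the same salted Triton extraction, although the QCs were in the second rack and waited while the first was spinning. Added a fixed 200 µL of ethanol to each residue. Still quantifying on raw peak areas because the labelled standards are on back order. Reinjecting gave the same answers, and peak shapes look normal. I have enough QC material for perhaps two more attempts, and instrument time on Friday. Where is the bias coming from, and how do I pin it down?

My best bet is the citrate versus EDTA plasma mismatch, with no internal standard to correct it. Differences in pH and protein can change recovery, ion suppression and residue volume, and adding a fixed 200 µL leaves larger residues more dilute. Next come the separate stock, then rack two cooling and losing detergent phase. Storage is least likely, as tricyclics are generally stable frozen.

On Friday, first inject both stocks diluted identically in solvent, which costs no QC material. A 20 to 30% gap means remaking the stocks from fresh weighings, checking hydrochloride versus free base corrections.

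Then spike the calibrator stock into both blank plasmas and extract in triplicate alongside one stored QC level, all in one rack. Add a citrate set that waits as rack two did, and note residue volumes. Low fresh EDTA spikes implicate the matrix, while low delayed tubes implicate the wait. Stored QCs below fresh EDTA spikes, with stocks agreeing, indicate QC preparation or storage, so remake them.

For the acceptance run, prepare calibrators and QCs in plasma matching your samples, keep racks in the bath until spinning, intersperse the QCs, and make extracts up to a fixed final volume. Imipramine and desipramine are reasonable interim internal standards if absent from your samples. Add them before extraction and verify their performance before reporting.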